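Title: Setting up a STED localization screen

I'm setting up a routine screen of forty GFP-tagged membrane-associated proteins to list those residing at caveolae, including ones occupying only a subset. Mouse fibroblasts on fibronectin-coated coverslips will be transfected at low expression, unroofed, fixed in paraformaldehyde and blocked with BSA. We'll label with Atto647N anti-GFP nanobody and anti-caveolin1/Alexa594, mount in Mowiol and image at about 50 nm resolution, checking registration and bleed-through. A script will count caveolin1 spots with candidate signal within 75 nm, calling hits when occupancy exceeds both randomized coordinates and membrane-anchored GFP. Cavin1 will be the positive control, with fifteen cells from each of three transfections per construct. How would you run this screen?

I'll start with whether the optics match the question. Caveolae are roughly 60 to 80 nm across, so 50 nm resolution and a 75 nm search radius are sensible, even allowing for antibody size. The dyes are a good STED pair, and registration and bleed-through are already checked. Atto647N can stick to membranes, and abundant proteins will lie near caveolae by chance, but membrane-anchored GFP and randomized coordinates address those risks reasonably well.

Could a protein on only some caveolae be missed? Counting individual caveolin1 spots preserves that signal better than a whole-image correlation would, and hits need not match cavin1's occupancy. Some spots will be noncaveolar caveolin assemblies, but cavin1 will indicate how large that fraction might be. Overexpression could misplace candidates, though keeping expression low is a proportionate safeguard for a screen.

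But could a protein score at a subset without being on caveolae at all? A 75 nm radius reaches past a caveola's edge, so it matters what lies next door. Clathrin-coated structures share this membrane and often adjoin caveolae, and at 50 nm resolution a protein on their rims could fall inside the circle. That overlap is not chance. Randomization destroys the adjacency and membrane-anchored GFP does not concentrate at clathrin, so such a protein could beat both, with the same modest occupancy as a true subset resident. Only the true resident should also mark caveolae far from clathrin.

I would run the screen with anti-clathrin heavy chain/Alexa488 as a third STED color in the same samples, scoring caveolae near and far from clathrin separately, with a trial cutoff of 100 to 150 nm from its edge. I would list candidates that still beat both baselines at distant caveolae, and call the others unproven.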